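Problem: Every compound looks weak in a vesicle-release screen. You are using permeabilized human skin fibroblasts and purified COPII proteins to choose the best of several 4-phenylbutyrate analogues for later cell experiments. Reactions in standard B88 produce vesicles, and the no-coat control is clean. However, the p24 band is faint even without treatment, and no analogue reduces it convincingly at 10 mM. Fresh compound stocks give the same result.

Possible cause: B88 contains about 160 mM acetate. Acetate binds the Sec24 B-site arginines that recognize carboxylates on export signals and on these compounds. It could therefore weaken p24 capture before treatment and blunt further inhibition. Healthy vesicle production does not rule this out, since acetate supports routine budding. Raising the dose adds salt and leaves the competitor in place.

Remedy: Repeat the screen in 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2. Use this buffer for the final cell wash and resuspension, and exchange the coat proteins into chloride. Check additives for acetate, and match each compound's sodium with NaCl. Include 4-phenylbutyrate as a reference and a B-site mutant to define complete blockade. Before ranking, divide each p24 treated/control ratio by the mean ratio of several B-site-independent cargoes to correct for vesicle yield.

Confirmation: Acetate's affinity and its effect on budding are not established. Compare the two anions at equal ionic strength, with and without the reference drug. Stronger baseline capture and clearer inhibition in chloride would support this diagnosis.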